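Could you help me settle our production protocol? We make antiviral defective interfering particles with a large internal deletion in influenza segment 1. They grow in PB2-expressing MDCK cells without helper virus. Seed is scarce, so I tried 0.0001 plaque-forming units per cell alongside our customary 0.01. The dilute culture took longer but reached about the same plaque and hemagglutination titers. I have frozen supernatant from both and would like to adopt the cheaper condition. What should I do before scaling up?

Your cells make PB2, so nothing in either titration requires a particle to carry the defective interfering (DI) segment. That segment is your active ingredient, and you have not yet measured it.

At 0.0001, nearly all early infections begin with one particle. If it lacks segment 1, so will its progeny, which can multiply through many rounds. At higher multiplicity, co-infection restores the segment. The economical batch could therefore suppress virus over tenfold less despite its normal titer.

Start with steps 2 to 5 on your frozen material, then run the whole plan.

1. Produce batches at 0.1, 0.01, 0.001 and 0.0001. Collect each when its own plaque titer peaks, since activity declines afterward.
2. Quantify DI RNA in released particles by RT-qPCR, using a primer across the deletion junction. Quantify segments 5 and 8 as well.
3. Divide DI copies by the mean of those two references. If they agree and the ratio drops, suspect segment loss. Use replicates, because qPCR and plaque measurements can vary by 40–50%.
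4. Examine every segment by RT-PCR for new deletions. Clean bands cannot tell you that all particles contain the DI segment.
5. Test suppression in cells without PB2, including a challenge multiplicity of 0.01. A challenge of 10 can make unequal batches look alike. Count plaques on non-complementing cells, since hemagglutination includes defective progeny.
6. Choose the condition that suppresses best, with DI RNA and plaque titer together as support. Abundant RNA alone is insufficient, as production at 0.1 can be RNA-rich yet less potent. Recheck whenever seed or scale changes.

Stay at 0.01 meanwhile, although 0.001 may serve equally well. The evidence rests on one construct and cell line, and segment loss is inferred from bulk RNA, so let independent preparations of your own decide. MDCK assays with trypsin also largely miss interferon-mediated protection, which may matter in animals.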